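When several things feed one measurement, assigning it all to one of them inflates that one's amount.

Water laboratories, for example, count mycobacteria as the colonies that grow after a disinfectant treatment. Other bacteria also survive, and in stagnant water they can dominate the plate. Because their share varies between taps, even the ranking of buildings can be wrong.

Similarly, chemists infer hydrogen bonding from the loss of an amide's free N–H infrared band. In partly photo-oxidised triarylamine amides, radicals also weaken that band, probably by associating with neutral molecules. Both measurements respond to more than their names imply.

**Worked case**

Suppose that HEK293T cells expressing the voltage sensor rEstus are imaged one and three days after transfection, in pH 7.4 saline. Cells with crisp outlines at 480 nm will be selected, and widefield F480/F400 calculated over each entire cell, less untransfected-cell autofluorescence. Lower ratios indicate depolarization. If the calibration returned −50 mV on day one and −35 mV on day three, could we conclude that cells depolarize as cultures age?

The calculation attributes everything inside a boundary to the boundary itself. Any other contributor will be mistaken for the target, and one that varies can manufacture a difference between groups.

Internal sensor is the counterpart of the surviving bacteria and the radicals. Despite a crisp outline, an interior that is dark at 480 nm can contain voltage-insensitive spots that are bright at 400 nm, probably acidic endosomes and Golgi. About 20% extra F400 in the older cells would explain the entire shift, so the conclusion would not follow.

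Both channels must be measured on plasma membrane alone, because untransfected cells have no internal sensor to subtract. Trace a narrow peripheral band at 480 nm, overlay it at 400 nm, and cut out sections adjoining spots. Narrow it further if including interior pixels lowers the ratio. Reanalyse the voltage-clamp calibration likewise, and claim depolarization only if the difference persists.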